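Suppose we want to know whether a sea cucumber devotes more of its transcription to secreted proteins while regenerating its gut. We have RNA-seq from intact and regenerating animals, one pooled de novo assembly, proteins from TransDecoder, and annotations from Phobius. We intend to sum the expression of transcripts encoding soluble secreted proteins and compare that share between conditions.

Before you add anything up, take each protein with an early helix but no signal peptide, trim it to the closest methionine upstream of that helix, and give it back to Phobius. Why? TransDecoder may have begun ahead of the real start codon, displacing the signal peptide so that its hydrophobic core passes for a membrane span. If that happens to one strongly induced transcript, much of your regeneration response could vanish from the sum.

Include the 5′-partial ORFs, since they may hold entire proteins. For "early," try helices starting within about 70 residues. This is an unvalidated choice, so go further if you are still rescuing many at the boundary. Accept a trim only when it yields a signal peptide, and call a protein unresolved when no upstream methionine exists. Combine old and new positives, exclude those with helices left over, and now do your sums.

Remember that cutting can also disguise a real anchor. Check that related proteins begin near your new start, and show the comparison with and without the rescues.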